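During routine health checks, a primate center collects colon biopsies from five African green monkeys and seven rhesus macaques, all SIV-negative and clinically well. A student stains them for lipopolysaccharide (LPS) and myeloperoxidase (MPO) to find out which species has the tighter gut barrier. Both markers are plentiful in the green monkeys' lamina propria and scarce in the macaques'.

1. Are the green monkeys leakier?

That does not follow. Their normal staining overlaps that of some chronically SIV-infected rhesus, even with an intact lining.

2. What should the student measure next?

She should calculate 100 × damaged length / total length on claudin-3-stained epithelium and stain axillary nodes for LPS. A continuous lining and nearly empty nodes indicate local containment.

3. What are her original measurements good for?

They provide each species' own baseline. A later rise, together with epithelial gaps and LPS in distant nodes, would indicate barrier failure.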